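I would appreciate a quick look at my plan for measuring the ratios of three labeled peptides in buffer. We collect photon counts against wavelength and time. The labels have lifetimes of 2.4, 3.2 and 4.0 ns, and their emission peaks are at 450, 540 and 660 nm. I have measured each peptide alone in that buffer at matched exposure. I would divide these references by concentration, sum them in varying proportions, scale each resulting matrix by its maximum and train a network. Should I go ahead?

Your emission peaks are at least 90 nm apart, so the spectrum is strong evidence of composition. One scale factor per matrix causes trouble when spectra nearly coincide, because small mismatches between real mixtures and summed references can then pass for changes in proportion. Such mismatches are minor beside the separation of your bands, and leveling each wavelength's decay would discard useful information.

Go ahead as planned. Cover the full range of ratios, scale the measured matrices by their maxima too, and confirm accuracy on a few peptide mixtures of known composition.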